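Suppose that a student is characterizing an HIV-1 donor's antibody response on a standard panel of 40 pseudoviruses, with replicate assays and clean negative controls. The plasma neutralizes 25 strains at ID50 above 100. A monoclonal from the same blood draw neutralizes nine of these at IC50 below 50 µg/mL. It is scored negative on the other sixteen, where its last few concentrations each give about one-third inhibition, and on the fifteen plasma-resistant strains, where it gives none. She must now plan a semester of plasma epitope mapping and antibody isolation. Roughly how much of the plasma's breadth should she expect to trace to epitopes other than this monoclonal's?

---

The obvious subtraction leaves sixteen of twenty-five strains, or 64% of the plasma's breadth, for other epitopes. But that treats a missing IC50 as a failure to recognize the virus, which is only a fair shortcut when inhibition curves climb toward 100%. Here the last few concentrations all give about one-third inhibition. A merely weak antibody should still be climbing, so this looks like a plateau, with only part of each virus population susceptible.

Could it be background? The assays are replicated, the negative controls are clean, and the same antibody does nothing to fifteen other strains. Toxicity or nonspecific inhibition should affect those too. More strikingly, the monoclonal shows some activity on exactly the twenty-five strains the plasma neutralizes. If unrelated antibodies accounted for the sixteen, I would have little reason to expect that perfect match.

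There is a plausible mechanism, too. Genetically identical pseudoviruses carry Env that varies in glycan processing and conformation, so one antibody can neutralize some particles and spare others. Plasma can contain many relatives of that antibody, directed at the same site but tolerating different glycoforms or conformations. Together they could take those sixteen strains past 50% inhibition where this single clone stalls.

A second specificity could still finish off the resistant fractions, so the match does not prove a single target. Even so, I think it considerably more likely that she has isolated an incomplete representative of the dominant response. I would build the semester around recovering clonal relatives and other antibodies to that site, checking early whether mutations that disrupt the epitope also remove plasma activity against a few of the sixteen strains. With moderate confidence, she should expect little of the breadth, possibly none, to trace to other epitopes.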